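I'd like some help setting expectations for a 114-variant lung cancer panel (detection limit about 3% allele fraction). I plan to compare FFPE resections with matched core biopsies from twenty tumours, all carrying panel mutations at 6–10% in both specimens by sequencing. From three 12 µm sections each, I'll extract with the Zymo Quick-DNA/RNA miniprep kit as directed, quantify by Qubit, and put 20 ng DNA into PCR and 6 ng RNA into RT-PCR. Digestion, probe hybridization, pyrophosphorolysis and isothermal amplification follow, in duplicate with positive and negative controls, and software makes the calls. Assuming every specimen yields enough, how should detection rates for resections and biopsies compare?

Let's work out what reaches the tube. A resection gives much more tissue than a core, but we load the same mass from each and are assuming both yield enough. Resections can also dilute tumour with normal tissue, but sequencing already puts both specimens at 6–10%, two to three times our detection limit. Neither difference should separate the groups.

The remaining concern is fixation. Formalin penetrates large specimens slowly, and resections often sit in it longer, so their nucleic acids may be more damaged. Qubit measures mass and cannot tell us how much will amplify. We should make sure the kit protocol we follow includes the FFPE dewaxing, digestion and crosslink reversal steps for both groups.

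How bad would the damage have to be? Our 20 ng is roughly 6,000 copies of a locus, including 360–600 mutant copies. If only a tenth amplify, we still have about 36–60, and damage affects mutant and normal copies similarly, so the fraction holds. We would need only around one percent to remain usable before sampling caused frequent misses. That can happen in a bad block, but it is unlikely to be common in specimens that have already been sequenced successfully. RNA is more fragile, so any fusion or exon-skipping targets would be the likeliest place for an isolated failure.

We should expect essentially equal detection, at or near 20 out of 20 for both resections and biopsies. An occasional discordant pair would point us to that block's quality, without implying that either specimen type performs worse.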